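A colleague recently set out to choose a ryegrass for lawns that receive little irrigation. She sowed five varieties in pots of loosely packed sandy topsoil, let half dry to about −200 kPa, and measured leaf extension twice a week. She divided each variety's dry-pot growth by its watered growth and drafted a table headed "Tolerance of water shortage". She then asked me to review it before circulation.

Growth figures like these arise as roots meet soil that is becoming both drier and stronger. Loose loamy sand can climb from 0.3 to about 1 MPa over this range, and 0.75 MPa stunts amply watered wheat. Her table may therefore rank tolerance of root impedance, although ryegrass needs its own check. She should take penetrometer readings in both treatments, reproduce those resistances in wet sand using surface weights, and compare growth ratios. A similar variety order would implicate hardening. Meanwhile, the heading should read "Response to moderate soil drying".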